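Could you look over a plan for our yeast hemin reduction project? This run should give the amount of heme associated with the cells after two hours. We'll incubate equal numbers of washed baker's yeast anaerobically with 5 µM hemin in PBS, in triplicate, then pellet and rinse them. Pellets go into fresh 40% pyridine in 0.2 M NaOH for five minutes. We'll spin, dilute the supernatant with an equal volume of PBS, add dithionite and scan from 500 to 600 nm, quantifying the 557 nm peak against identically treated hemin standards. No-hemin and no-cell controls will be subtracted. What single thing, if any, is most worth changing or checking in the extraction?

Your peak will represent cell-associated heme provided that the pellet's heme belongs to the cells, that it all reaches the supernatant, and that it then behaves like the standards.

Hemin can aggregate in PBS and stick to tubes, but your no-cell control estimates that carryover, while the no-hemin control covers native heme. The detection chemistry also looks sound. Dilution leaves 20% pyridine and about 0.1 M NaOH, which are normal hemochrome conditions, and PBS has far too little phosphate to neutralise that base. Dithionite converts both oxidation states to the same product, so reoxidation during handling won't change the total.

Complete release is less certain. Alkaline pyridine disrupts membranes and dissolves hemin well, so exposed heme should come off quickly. Is there a barrier that would hold back the rest? The wall survives, but it is porous to molecules of heme's size. Alkali dissolves hemin aggregates and unfolds the proteins that bind it, while pyridine is in vast excess to keep it in solution. That leaves no particular reason to expect much loss from a dispersed pellet.

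Could the reagent instead be too harsh? Damaged cells may release their own heme, along with reductants that convert ferric hemin to the ferrous form. The native heme also appears in your no-hemin control and is subtracted. Reduction during extraction would matter if you were asking what fraction the living yeast had reduced. This run asks only how much heme is associated with them, and you deliberately reduce all of it before scanning. A molecule gives the same 557 nm signal whether the yeast, their leaked contents or the dithionite reduced it, so gentler extraction would gain you nothing.

Nothing in the extraction needs changing. Go ahead with five minutes in 40% pyridine and 0.2 M NaOH, and report the result as total cell-associated heme.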